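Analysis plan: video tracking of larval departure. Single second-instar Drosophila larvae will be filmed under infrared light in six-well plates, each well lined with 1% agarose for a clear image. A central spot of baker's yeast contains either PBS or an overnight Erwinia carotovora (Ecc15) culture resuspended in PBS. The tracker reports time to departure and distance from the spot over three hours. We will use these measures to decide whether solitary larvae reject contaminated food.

First, line the wells with LB agar and let the spots sit on it for 30 minutes before adding larvae. The lining is part of the stimulus. Stationary-phase Ecc15 apparently must resume metabolism to become repellent, and yeast paste alone is insufficient. On agarose, larvae can therefore stay put however precisely we track them.

We will film the same live mixture on LB agar and agarose in parallel, with clean yeast on each. Staying will count as evidence of indifference in solitary larvae only on LB agar, using a mixture that drives off grouped larvae there.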